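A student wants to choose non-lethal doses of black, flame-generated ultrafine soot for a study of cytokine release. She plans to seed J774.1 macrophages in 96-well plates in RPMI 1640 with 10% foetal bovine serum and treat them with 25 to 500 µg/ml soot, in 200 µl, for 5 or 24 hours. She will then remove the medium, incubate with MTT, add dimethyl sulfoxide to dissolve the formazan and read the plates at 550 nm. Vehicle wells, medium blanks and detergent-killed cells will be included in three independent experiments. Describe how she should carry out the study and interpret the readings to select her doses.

MTT reports viability only if absorbance at 550 nm comes from formazan, and soot absorbs throughout the visible spectrum. These doses deliver 5 to 100 µg per well. Serum helps dispersion, but agglomerates still settle, stick to plastic and are engulfed by macrophages, so removing the medium leaves soot behind. Dimethyl sulfoxide then releases it into the light path. As a rough estimate, retaining just 5 µg could add several tenths of an absorbance unit, comparable to the whole cellular signal. This error grows with dose, and none of the planned controls contains soot to reveal it.

The carbon surface can also adsorb formazan, lowering the reading, or promote MTT reduction, raising it. These effects are probably smaller than the optical one, but they could shift a borderline dose. Cell-free soot blanks cannot fully correct the readings, because wells with macrophages retain different amounts of soot.

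As planned, the assay will probably overestimate viability at higher doses, possibly exceeding 100% while cells are dying. She should disperse the soot consistently, expose the cells, rinse gently and incubate with MTT. After dissolving the formazan, she should centrifuge the extracts hard and read the clear supernatants in a fresh plate. Each dose needs parallel soot-treated cells without MTT, whose residual absorbance is subtracted, plus cell-free soot with MTT to detect reduction and soot with a known amount of formazan to check recovery. Corrected readings should be expressed relative to vehicle, with detergent-killed cells confirming the floor. She should then choose doses retaining roughly 90% of the vehicle signal at the intended exposure time, confirmed by microscopic counts of dye-excluding cells. Any dose at which soot obscures both measurements remains unverified and should be left out of the cytokine study.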